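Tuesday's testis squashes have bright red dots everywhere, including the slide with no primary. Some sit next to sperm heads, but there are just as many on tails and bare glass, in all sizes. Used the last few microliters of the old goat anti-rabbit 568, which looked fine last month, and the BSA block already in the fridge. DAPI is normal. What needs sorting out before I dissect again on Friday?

The secondary has most likely aggregated. Dots on bare glass without primary point to a reagent, and the last few microliters of a tube are where clumps collect. Get a fresh aliquot, spin it at top speed in a microfuge for 10 minutes at 4 °C, and dilute from the top to about 1:500.

The other suspect is the stored BSA, which can grow microbes or precipitate. Make it fresh, pass it through a 0.22 µm filter, and replace any cloudy wash buffer.

Before Friday, run three slides without tissue: old block with new secondary, fresh block with new secondary, and mountant alone. Image at Tuesday's settings. If all are clean, the old secondary was to blame, while dots only with the old block implicate the BSA. If both antibody slides are dotty, borrow another secondary and try another batch of coated slides. Dots with mountant alone mean dirty glass or mountant.

On Friday, keep the squashes wet throughout staining and repeat the no-primary control. Don't score Tuesday's dots beside sperm heads as centrioles.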